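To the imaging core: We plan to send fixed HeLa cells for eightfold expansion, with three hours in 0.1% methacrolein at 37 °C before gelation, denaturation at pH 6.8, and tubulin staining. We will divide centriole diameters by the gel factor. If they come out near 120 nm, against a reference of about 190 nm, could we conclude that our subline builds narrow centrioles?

Thanks for the details. Your request includes a long chemical treatment with no milder version alongside it. Such treatments often help up to a point and then begin to spoil the product. DNA origami is an example: keeping the folded objects warm for days mainly adds aggregates, probably because finished pieces adhere to each other.

Your prolonged step is anchoring, and the product at risk is a centriole that swells as much as its gel. After three hours it expands only about fivefold, probably because it is overfixed. An ordinary centriole divided by eight would therefore read about 120 nm, so that result wouldn't show anything unusual about your subline.

The best window for this methacrolein treatment is 7–10 minutes, and even 20 minutes takes about 15% off the diameter. Please request eight minutes, followed promptly by three five-minute PBS washes. Include a line of known centriole width, so that we can check about 20 end-on rings against the gel factor before interpreting yours.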